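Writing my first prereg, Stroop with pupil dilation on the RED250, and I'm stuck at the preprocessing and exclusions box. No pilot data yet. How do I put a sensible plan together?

Borrow standard rules and state what would make you change them. Mathôt and Vilotijević's guide, "Methods in cognitive pupillometry", is a useful reference. I'd register these defaults:

1. Mark zeros, blinks and speed outliers as missing, padding gaps by 100 ms. Kret and Sjak-Shie (2019) provide a citable outlier procedure. Calculate missing data from each eye's raw samples, since SMI's tracking ratio doesn't count blinks as lost and long dropouts can be labelled as blinks.
2. Use each participant's eye with more valid samples, linearly interpolate gaps up to 500 ms and apply a zero-phase 4 Hz low-pass filter.
3. Subtract the mean of the 200 ms before word onset.
4. Exclude trials with errors, responses outside 200 to 2,000 ms, over 30% missing before interpolation, or a baseline that is missing or over 2.5 SD from that person's mean.
5. Replace participants with colour vision deficiency, accuracy below 80% or under half their trials left in any condition, starting from about 60 per condition.
6. Analyse mean dilation from 750 to 2,000 ms after onset, with words at least four seconds apart to allow recovery.

Add a fallback, such as relaxing the missing-data limit to 40% if over a fifth of participants fail, decided before viewing condition effects.

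Before submitting, run yourself and a colleague through the task and script to check triggers and data loss, including any "blinks" lasting seconds or affecting only one eye. That doesn't compromise the preregistration, provided you mention it and exclude those recordings.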